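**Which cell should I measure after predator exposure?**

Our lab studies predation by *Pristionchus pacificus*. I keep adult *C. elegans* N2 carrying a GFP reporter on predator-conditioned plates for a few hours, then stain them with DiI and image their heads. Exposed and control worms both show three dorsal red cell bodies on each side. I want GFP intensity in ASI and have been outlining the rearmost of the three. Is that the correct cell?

Yes. From nose to tail, that row is ASK, ADL, ASI.

You would need to reconsider if you were imaging the predators. Homologous neurons can differ in dye uptake between species, and the similar row in *P. pacificus* is probably ADF, ASK, ADL, which has to be anchored on the route of the ADL axon. The animals on your slides are adult N2, for which the usual map is well established, so carry on.

Locate all three cells in the red channel, and outline the posterior one in its sharpest plane. Drawing the outline without viewing GFP keeps you from favoring bright cells. Transfer it to the green channel, measure mean intensity and subtract nearby background. Use identical, nonsaturating settings for both groups, and check a stained worm without GFP for bleed-through.

Score with the treatment hidden, and consistently use the side nearer the objective, since the far cell will look dimmer. Skip any animal whose three cells cannot be separated, and repeat the exposure on independent plates.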